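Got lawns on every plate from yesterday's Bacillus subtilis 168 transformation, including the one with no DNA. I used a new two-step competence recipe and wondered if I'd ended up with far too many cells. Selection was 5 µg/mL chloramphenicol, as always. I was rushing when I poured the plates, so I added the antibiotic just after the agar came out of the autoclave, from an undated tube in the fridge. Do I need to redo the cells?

Probably not. The lawn without DNA points to failed selection, and even dense 168 should not form a lawn on 5 µg/mL chloramphenicol. I suspect the undated tube most, as it could be old, too dilute or something else entirely. Hot agar is a less likely cause because chloramphenicol is fairly heat stable. A resistant contaminant or the wrong strain comes last.

1. Make fresh chloramphenicol at 5 mg/mL in ethanol, date it and store it at −20°C. Add 1 mL per litre of agar cooled to about 55°C and mix well.
2. Streak your competent cells and 168 from the freezer stock on old and new plates, with a known resistant strain if you have one.
3. If both 168 samples grow only on the old plates, the plates were at fault. If only your competent cells grow on the new ones, remake them from a single colony of verified 168.
4. Repeat the transformation with a no-DNA control, allowing about an hour for expression before plating. You can do this alongside the streaks if you froze aliquots. Otherwise you will need a fresh batch, since competence is transient.

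Replica plating the lawns onto fresh selection might rescue transformants, but repeating is cleaner and will show whether the new recipe works.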